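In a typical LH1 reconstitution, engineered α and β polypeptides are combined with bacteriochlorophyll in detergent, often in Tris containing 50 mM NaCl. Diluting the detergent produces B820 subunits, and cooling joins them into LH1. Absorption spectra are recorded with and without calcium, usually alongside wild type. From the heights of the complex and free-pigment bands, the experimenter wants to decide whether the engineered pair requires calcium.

The NaCl raises ionic strength, I = ½Σcz² (molarity c, charge z), to roughly 0.06 M. Let calcium-free yield be Y, calcium's enhancement f, and the detection limit D. Calcium looks essential whenever Y < D < fY. Salt can lower a fragile pair's Y into that window while wild type stays far above it. Phosphate, around 0.12 M, goes the wrong way. Therefore raise Y by omitting salt, and compare zero and 5 mM CaCl₂ near 0.02 M. These thresholds are poorly established, so locate yours with a salt series.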